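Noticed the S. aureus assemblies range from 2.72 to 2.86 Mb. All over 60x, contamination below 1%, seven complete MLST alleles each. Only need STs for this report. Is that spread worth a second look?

No, that spread is normal for S. aureus. A difference of 140 kb is easily explained by a few prophages (roughly 40 to 45 kb each), plasmids and the presence or absence of SCCmec. With over 60x coverage, low contamination and seven complete alleles, you can go ahead and report the STs.

As long as each profile has exact allele matches and an assigned ST, there is nothing more to check. Note the typing tool version and PubMLST database date in your methods.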